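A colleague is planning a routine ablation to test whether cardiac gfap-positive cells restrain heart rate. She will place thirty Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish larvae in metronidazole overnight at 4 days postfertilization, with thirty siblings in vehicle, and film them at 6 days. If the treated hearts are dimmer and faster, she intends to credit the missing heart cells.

Review: Her bath would also ablate gfap cells in the central nervous system, leaving a faster beat ambiguous. Delivered through the caudal vein, metronidazole removes the cardiac cells and raises heart rate. Retinal signal persists, going by limited intensity measurements in fish possibly picked for that outcome. She should inject 10 mM drug, shielded from light, alongside DMSO-injected siblings, and retain only larvae with reduced cardiac and control-level retinal mCherry. She should then laser-ablate those cells in separate day 5 larvae, targeting gfap-negative heart sites in controls, and make her claim on the matching rise expected at day 6.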